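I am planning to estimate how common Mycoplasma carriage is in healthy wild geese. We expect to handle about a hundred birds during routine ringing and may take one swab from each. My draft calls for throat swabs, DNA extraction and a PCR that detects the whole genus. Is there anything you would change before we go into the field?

Take cloacal swabs instead. Goose mycoplasmas are associated with the cloaca and reproductive tract, in healthy wild birds as well as farmed or sick ones. Throat sampling could miss around nine in ten detectable carriers, however broad your PCR. Gently insert a sterile synthetic swab 1–2 cm into the vent, rotate it against the wall, and test it with your genus assay. The evidence is limited and mostly from carcasses, so, if permitted, sample both sites in a subset and compare the numbers positive at just one.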